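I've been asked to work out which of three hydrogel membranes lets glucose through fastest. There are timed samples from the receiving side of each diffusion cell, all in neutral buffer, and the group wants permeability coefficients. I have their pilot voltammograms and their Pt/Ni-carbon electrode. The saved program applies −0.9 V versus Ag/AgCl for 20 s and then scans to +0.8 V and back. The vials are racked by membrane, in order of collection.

Ordinarily I'd calibrate once and run straight through, but the response would fade with use, flattening the slopes and making later membranes seem less permeable. Platinum provides hydroxide here, and nickel oxidizes glucose, probably retaining gluconate while oxidized. The −0.9 V pulse won't prevent that decline, and holding at 0 to +0.2 V worsens it. I'll follow every scan with 60 s at −0.2 V, before changing solution or pulsing again. That setting is provisional, so I'll confirm that my top standard gives steady raw currents before fitting any permeabilities.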